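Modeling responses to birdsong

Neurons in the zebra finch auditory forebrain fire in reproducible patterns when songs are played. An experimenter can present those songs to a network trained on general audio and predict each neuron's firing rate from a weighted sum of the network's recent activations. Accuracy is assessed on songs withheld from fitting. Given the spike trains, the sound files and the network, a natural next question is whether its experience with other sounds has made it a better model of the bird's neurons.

The proper reference is the network as it would have been before learning. Construct it with the default initializer, omitting all trained weights and normalization statistics while retaining fixed preprocessing. Averaging over several seeds gives

training benefit = trained score − mean default-initialized score.

Such a reference often predicts well, because small, full-rank random matrices carry most input information forward. A permutation of trained weights may carry much less, possibly because its larger weights saturate units. Subtracting its score then overstates learning. This penalty should not be assumed to have any particular size for birdsong, since direct comparisons are scarce. Running both controls reveals it.

To validate the reference, apply the same regression and lags to the network's input. Early untrained layers should perform similarly, and a marked shortfall warrants checking for saturated or inactive units.

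Present the benefit together with the best spectrogram regression, selected on validation songs from representations including cochleagrams and log-mel spectrograms. An untrained waveform network may fall below this last baseline without being faulty.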